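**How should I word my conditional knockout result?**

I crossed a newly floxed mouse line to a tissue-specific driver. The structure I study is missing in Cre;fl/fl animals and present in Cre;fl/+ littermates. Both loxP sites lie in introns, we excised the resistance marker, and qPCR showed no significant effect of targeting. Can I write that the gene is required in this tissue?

**Best answer:** A floxed allele can be nearly null before it ever meets Cre, even with your design and qPCR result. Two such copies would impair the gene everywhere, while the wild-type copy would protect your controls.

Compare Cre-negative fl/fl animals with stage-matched wild types and your mutants. Score the structure, and stain for protein before it disappears. If both are normal without Cre, claim a requirement in the recombined lineage. If they are partly affected, only the added defect reflects local deletion. If they match your mutants, the site of action is unproven.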